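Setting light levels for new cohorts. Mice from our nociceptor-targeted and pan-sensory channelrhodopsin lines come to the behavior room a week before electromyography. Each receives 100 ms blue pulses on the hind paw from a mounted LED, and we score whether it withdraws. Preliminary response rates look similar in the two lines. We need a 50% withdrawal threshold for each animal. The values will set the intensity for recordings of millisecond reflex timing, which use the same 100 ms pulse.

Similar pulse responses can conceal differences that slow ramps reveal, which matters when asking whether lines respond alike in general. These thresholds only calibrate an identical pulse, so ordinary pulse testing is sufficient.

1. Match the recording session's spot size, because threshold depends on illuminated area.
2. Start dim, since thresholds can be low.
3. Deliver five pulses at each of five intensities, because responses near threshold are probabilistic.
4. Interpolate the intensity giving 50% withdrawal for each mouse, so that every recording is scaled to that animal's sensitivity.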